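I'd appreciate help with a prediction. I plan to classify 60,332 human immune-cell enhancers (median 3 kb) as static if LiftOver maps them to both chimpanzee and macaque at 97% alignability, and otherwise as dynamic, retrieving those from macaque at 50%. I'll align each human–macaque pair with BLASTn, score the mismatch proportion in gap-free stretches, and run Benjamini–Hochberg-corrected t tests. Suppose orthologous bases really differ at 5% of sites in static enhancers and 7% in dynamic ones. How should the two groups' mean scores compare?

Let's separate what the two steps measure. LiftOver's threshold concerns the fraction of bases that map, and mismatched bases still map, so 97% alignability is compatible with 5% divergence. BLASTn then counts differences among aligned bases.

We might worry that misplaced bases beside indels inflate the score in gap-rich dynamic enhancers. Across 3 kb, though, our two-point difference amounts to about 60 mismatches. If we allow roughly ten extra indels, each producing one false mismatch, we add only about 0.3 percentage points. At 93–95% identity, alignments are well anchored, and gap placement can hide mismatches as well as create them.

We could also lose the most divergent stretches, because BLASTn aligns locally. That would lower the dynamic mean, but 7% divergence is comfortably within its reach, so trimming should be slight. Sequence with no counterpart leaves both numerator and denominator.

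We should therefore see mean scores close to 0.05 for static enhancers and 0.07 for dynamic ones, about 1.4 times higher. With thousands in each group, the difference should easily survive Benjamini–Hochberg correction. The dynamic mean will describe those enhancers retrievable at 50%.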